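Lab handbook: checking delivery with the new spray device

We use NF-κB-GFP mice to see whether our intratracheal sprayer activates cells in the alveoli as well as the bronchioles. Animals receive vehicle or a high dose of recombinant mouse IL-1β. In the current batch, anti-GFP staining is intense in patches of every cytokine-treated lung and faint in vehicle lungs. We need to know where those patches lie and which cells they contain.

1. Look at the treated sections before choosing a readout. Mild sterile stimuli, such as carbon nanoparticles, can inflame a lung while leaving every cell unstained, and in that case qPCR of purified populations must identify the responders. Here the test treatment itself gives intense staining, so continue with routine microscopy.
2. Co-stain for GFP and markers of club cells, type II cells and macrophages, because position alone cannot reliably distinguish neighbouring cells.
3. Include a section without primary antibody, since lung tissue and especially macrophages are autofluorescent.
4. Photograph systematically spaced fields from every lobe at one exposure. Picking the brightest fields would exaggerate coverage.
5. Fix the positive threshold using vehicle lungs, then count coded images so that expectations cannot affect the score.
6. Report the percentage of positive cells by type and region for each mouse, because the animal is the independent replicate.
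7. Describe the result as a map of detectable reporter activation. Unstained cells could still have weaker responses, but that does not affect identifying the bright patches.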